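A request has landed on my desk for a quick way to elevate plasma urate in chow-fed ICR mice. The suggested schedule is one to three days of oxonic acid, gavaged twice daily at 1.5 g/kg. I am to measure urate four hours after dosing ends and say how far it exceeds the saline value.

What stands out is the inhibitor going in alone, orally, for so few days. In this strain, that brings no detectable rise at four hours, perhaps because some uricase stays active. Including 1.5 g/kg inosine with every dose is one answer, giving roughly 120 µM, the floor of the human normal range. Outcomes aren't uniform across labs, and Kunming mice do respond to seven days of oral inhibitor, with injured kidneys. I'll therefore test saline, each compound and the pair, and adopt the pair unless inhibitor alone proves sufficient.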